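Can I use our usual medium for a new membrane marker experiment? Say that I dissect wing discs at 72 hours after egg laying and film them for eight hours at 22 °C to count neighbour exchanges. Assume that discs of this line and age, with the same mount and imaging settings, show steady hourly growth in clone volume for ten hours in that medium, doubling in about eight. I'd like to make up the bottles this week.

The natural first choice is the medium you already use, and here it is the right one. Adding adenosine deaminase is worthwhile when you are building long cultures of young discs from scratch, and testing it against vehicle is worthwhile when growth levels off. Your discs grow at a good, even rate for ten hours under the very conditions you will use, and you need only eight. That leaves nothing for a supplement to fix. Make up your normal recipe and go ahead with counting neighbour exchanges.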